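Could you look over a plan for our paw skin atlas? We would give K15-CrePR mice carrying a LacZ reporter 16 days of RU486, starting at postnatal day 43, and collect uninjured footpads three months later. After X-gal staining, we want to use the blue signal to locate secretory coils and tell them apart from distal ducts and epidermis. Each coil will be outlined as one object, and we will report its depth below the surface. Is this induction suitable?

Yes, it suits your measurement. The trouble with this driver comes when someone treats its label as proof of luminal origin. In adult mouse sweat glands it marks myoepithelial cells too, and because results aren't uniform across labs, anyone tracing a single layer has to verify specificity in their own animals.

You are outlining each coil as one object. A blue cell belongs inside that outline whichever layer it occupies, so labeling both is useful to you. With LacZ, your schedule leaves label in the coil for more than six months, while the distal duct and surrounding epidermis stay unlabeled. A three-month collection falls comfortably within that period.

Fix, stain and section the footpads as you normally would, with your usual vehicle controls. On the first sections, confirm that your reporter shows up in both layers. Then draw around each blue coil, measure from its center to the skin surface, and summarize the depths for each mouse.

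Moving induction to infancy would add nothing to these measurements. Start the 16-day course at day 43 as planned.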